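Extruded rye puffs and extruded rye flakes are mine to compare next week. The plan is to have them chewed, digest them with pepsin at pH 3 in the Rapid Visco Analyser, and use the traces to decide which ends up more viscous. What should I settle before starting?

I need to settle mixing. The paddle drags chewed cereal around the smooth cup, though that's only reported in passing, so I can't assume a trace represents a mixed digest.

I'll stop a pilot of each product early and check for a riding lump. Three 1 × 1 × 50 mm plastic baffles, upright and evenly spaced on the wall, get extruded rye mixing, with about 1 mm left to the standard paddle. If either product drags, I'll fit them, confirm mixing, and run everything that way at fixed settings, treating final viscosities as comparative.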